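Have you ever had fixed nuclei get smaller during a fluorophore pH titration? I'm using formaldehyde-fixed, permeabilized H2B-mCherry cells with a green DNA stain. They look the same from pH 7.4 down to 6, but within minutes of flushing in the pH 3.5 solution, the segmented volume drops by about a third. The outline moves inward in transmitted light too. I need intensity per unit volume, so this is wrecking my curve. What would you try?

This is almost certainly real shrinkage, given that the outline also moves in transmitted light. Formaldehyde-fixed nuclei can contract this much when the pH drops abruptly to around 3.5. The mechanism isn't settled, but a slow descent distorts them much less.

I'd replace the flush by sealing the cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Gluconic acid brings this to about pH 3.7 over three to five hours. Image along the way, track pH in a parallel chamber, and check that volumes hold. Oxygen removal can alter fluorescence, so take your neutral reference in the same mix.

For abrupt steps, measure background-subtracted total intensity over each whole nucleus and divide by that same nucleus's volume at pH 7.4. Dividing by the shrunken volume inflates the signal by about 50%. Use a generous mask, because mCherry dims strongly at this pH and the DNA stain may change too. Your existing stacks may be enough.

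Salt and divalent cations also alter compaction, so for stepped titrations use one buffer family, such as citrate-phosphate at constant ionic strength, though that alone is unlikely to stop the shrinkage. Run pH 7.4, 3.5 and 7.4 again on one field. If total intensity recovers, the normalization is reasonable. If it doesn't, suspect dye loss, bleaching or mCherry denaturation, and use a fresh well for each acidic point.

If the volume still changes, try postfixing in 0.1 to 0.2% glutaraldehyde for 10 minutes, quenching with borohydride and checking both green background and mCherry survival. If you only need the fluorophore's pKa, titrating it in solution (with DNA, for the stain) avoids the problem entirely.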